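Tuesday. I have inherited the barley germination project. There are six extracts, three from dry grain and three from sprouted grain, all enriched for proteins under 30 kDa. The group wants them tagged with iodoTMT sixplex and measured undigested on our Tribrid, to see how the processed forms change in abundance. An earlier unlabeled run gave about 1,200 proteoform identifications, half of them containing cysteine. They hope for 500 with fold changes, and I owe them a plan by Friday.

My first thought was to load our stepped HCD 30/40/50% method and count on nearly all 600 taggable proteoforms. That is a peptide habit. A whole protein needs far more energy to shed reporters than to give a readable fragment series, so a confident match often comes with empty channels. Sensible ratios among the rest would not warn me.

The number I can promise is identifications × cysteine-containing fraction × reporter completeness. With stepped HCD, that is about 1,200 × 0.5 × 0.25 = 150.

Instead I will fragment each precursor twice, with 25% CID for the sequence and 80% HCD for the tags. Identifications should drop by around 30%, but completeness should approach 0.6, giving 840 × 0.5 × 0.6, or about 250. That is a worthwhile trade, though I must tell the group that 500 is unlikely without fractionating the pool.

These planning factors rest mostly on bacterial lysate, and barley may differ. I will run a pilot, count the share of cysteine-containing identifications showing all six reporters, and redo the arithmetic.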